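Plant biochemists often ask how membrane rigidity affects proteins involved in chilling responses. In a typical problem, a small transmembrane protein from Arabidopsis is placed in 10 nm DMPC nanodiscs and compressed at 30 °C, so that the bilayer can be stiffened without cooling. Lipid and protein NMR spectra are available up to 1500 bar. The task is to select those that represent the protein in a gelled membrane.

Strong lipid resonances arise from mobile chains and fade sigmoidally as those chains order. An embedded protein resists this ordering, so a pure-lipid diagram can place gelation far too early.

Estimate the midpoint as 60 bar for each degree above 25 °C, plus roughly 600 bar for the protein. Here that gives 900 bar instead of 300. The allowance comes from one β-barrel and may not transfer, so plot this sample's own acyl-chain intensity and select spectra beyond its drop. Describe only the outer lipids as gelled, because simulations indicate that the innermost two shells stay disordered.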